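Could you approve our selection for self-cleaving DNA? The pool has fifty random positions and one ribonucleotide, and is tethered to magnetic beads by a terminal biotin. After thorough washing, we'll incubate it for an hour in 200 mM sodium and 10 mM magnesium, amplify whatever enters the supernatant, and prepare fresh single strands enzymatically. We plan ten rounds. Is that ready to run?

You are letting one separation define success, so I asked whether something else could travel with your product. Species that move alike get counted together: ribosome complexes left by splitting, for instance, may share their position in a sucrose gradient with complexes stalled at initiation.

In selections like yours, the known impostor is an uncut guanine-rich strand. Carried-over salt lets it fold, and it runs through a urea gel as fast as the cleaved product. But it gains from this only if survivors are chosen by gel position.

Yours are chosen by leaving a bead. Some may well fold in that buffer, but becoming compact doesn't sever a tether. Go ahead as written: wash, incubate for the hour, and amplify the supernatant, with no added desalting or heating.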